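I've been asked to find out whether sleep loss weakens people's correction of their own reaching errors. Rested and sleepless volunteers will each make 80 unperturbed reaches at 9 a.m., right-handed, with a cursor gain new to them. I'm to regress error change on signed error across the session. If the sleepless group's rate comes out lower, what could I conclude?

One slope will summarise a period during which the person changes. Whenever unlike contributions are merged, the one I care about can disappear into the blend. Visual neurons pose this problem: a flickering bar drives many overlapping inputs, and their summed response conceals each input's shape.

My contributions are discovering the gain and then making small corrections around the target. Discovery produces large errors of one sign, which are known to dominate this regression and lower the rate. Sleepless people might simply start further off or learn the gain more slowly, so I couldn't conclude that their correction was weaker.

I need each person's steady-state rate. I'll take a robust mean of the last ten signed errors, add earlier trials one at a time, and keep the window whose mean has the narrowest 95% confidence interval. After checking that its errors are flat and near zero, I'll robustly regress error change on error within it, with an intercept. The negated slopes are what I'll compare between groups.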